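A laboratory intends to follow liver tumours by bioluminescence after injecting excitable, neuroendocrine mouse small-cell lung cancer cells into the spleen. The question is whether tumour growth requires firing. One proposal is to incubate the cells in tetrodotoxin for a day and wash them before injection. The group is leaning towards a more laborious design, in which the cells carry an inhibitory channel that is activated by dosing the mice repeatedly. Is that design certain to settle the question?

No. It is a workable design and the right one to choose, but silencing must be verified and the dosing has gaps.

The simpler proposal gives a misleading answer. In these cells, a day of tetrodotoxin followed by washing increases liver tumour burden, even though uninterrupted exposure suppresses colonies in culture. An investigator who regarded the injected cells as silent would conclude that firing restrains the cancer. Whether the increase comes from rebound activity, better survival of injection or something else is unresolved. Tetrodotoxin is too toxic to continue in the animal, so inhibition has to be supplied another way.

1. Express the inhibitory channel PSAM4-GlyR together with luciferase in the tumour cells. Prepare matching cells that carry luciferase without the channel.
2. Confirm by recording that the ligand, uPSEM817 tartrate, silences the channel-bearing cells.
3. Form four groups by giving each cell type either ligand or vehicle. These distinguish silencing from effects of the channel or ligand alone.
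4. Inject equal numbers of viable cells, none of them pretreated.
5. From day 3 after injection, give the ligand intraperitoneally at 0.3 mg/kg, five days a week.
6. Image the liver at regular intervals, continuing the dosing schedule until the study's humane endpoints.

This regimen can slow liver tumour growth and prolong survival. However, it leaves seeding and two days of every week undosed. It therefore does not test whether cells need to fire as they first settle in the liver, and an unchanged growth curve might reflect incomplete inhibition.

Proceed with the channel. If growth slows specifically where channel and ligand are combined, conclude that electrical activity supports growth after seeding. If it does not, examine silencing and dosing coverage before calling firing dispensable.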